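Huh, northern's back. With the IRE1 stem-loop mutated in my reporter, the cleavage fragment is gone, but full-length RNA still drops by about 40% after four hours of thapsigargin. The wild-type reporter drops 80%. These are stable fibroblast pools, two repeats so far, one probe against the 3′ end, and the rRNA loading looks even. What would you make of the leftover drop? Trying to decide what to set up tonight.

My bet is that the mutation worked and the leftover drop is IRE1-independent, from reduced transcription or general turnover during stress. It could also be IRE1 cutting elsewhere, since an unstable fragment, or one lacking your probe region, would be invisible. Two repeats make the 40% approximate, but worth following.

Tonight, I'd treat both pools for four hours with vehicle or your usual thapsigargin dose, each with and without an IRE1 RNase inhibitor (4µ8C at about 30 µM, added an hour earlier). Check Xbp1 splicing to confirm inhibition.

- If both reporters fall about 40% with inhibitor, that's your IRE1-independent baseline, and the stem-loop explains essentially all the IRE1 effect.
- If the inhibitor rescues the mutant, IRE1 still contributes. Reprobe with a 5′ probe and look for a second stem-loop.
- If wild type isn't rescued at all despite blocked Xbp1 splicing, revisit whether IRE1 drives the loss.
- If the mutant falls further than wild type with inhibitor, the edit may have added its own route to decay. A new splice acceptor is one possibility, though a long shot in fibroblasts. Check by RT-PCR across the reporter and compare a small in-frame loop deletion.

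With spare wells, add thapsigargin plus 200 nM ISRIB, since rescue would implicate the PERK arm and its translational shutdown.

Save some RNA for qPCR of reporter pre-mRNA, if it has an intron, because a matching drop would point to transcription. Otherwise, follow up with a short 4-thiouridine pulse. I'd skip actinomycin D tonight, as it also disrupts the stress response. And keep the current membrane for that 5′ probe.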